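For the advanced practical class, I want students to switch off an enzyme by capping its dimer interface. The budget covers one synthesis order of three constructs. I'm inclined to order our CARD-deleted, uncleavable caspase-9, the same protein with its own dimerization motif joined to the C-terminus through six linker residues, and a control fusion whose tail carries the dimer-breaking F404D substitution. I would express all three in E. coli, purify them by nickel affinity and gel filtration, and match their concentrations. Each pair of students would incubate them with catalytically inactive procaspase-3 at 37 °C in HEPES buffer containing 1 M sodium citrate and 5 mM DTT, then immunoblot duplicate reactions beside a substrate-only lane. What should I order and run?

The tail has to fold back onto its own subunit, so I need to consider what else it might bind. It could reach a neighbouring molecule and produce linked dimers or aggregates. Tethering should favour the contact within one chain at assay concentrations, though, and gel filtration will already show whether the fusion elutes like the parent. The native residues after the motif add some reach to my six-residue linker. I can't be sure the geometry works, but I have no sound basis for choosing another length.

The tail could also be clipped off, regenerating active enzyme. The uncleavable background removes the usual self-processing sites, and the motif has no aspartate to offer a new one. F404D introduces one in the control, but in a poor caspase recognition sequence, and that protein is meant to stay active anyway. The substrate cannot process itself or amplify a little leakage, because it is catalytically dead.

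Citrate at 1 M drives dimerization and could compete with the cap. However, it should also strengthen the cap's hydrophobic contact, and without it the CARD-deleted parent would have little activity to switch off. Salting out of the fusion could mimic inhibition, and F404D would not fully exclude that because it also makes the tail less sticky. Still, this is a short addition to a protein that should tolerate citrate, so I regard it as a modest risk. The control does address whether any tail at all would inhibit, and its own dimer interface remains intact.

I'll order the three constructs and run the practical as drafted, with matched concentrations, duplicates and the substrate-only lane. Cleavage by the parent and the F404D fusion, with clearly less from the capped protein, is the result students will be looking for.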